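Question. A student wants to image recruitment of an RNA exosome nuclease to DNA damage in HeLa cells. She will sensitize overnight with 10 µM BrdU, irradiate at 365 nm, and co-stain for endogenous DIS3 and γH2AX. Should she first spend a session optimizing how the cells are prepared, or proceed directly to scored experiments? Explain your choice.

Model answer. Failure to damage some cells is no concern, because γH2AX identifies those that were hit.

Any recruitment assay depends on where the protein starts. If it is packed into one bright compartment, a small accumulation elsewhere is easily overlooked, and probably has little supply. This affects another exosome nuclease, EXOSC10, whose stripes are hard to see beside its nucleoli. It benefits from release with 40 nM actinomycin D for one hour, kept selective for RNA polymerase I because inhibiting polymerase II impairs recruitment.

That difficulty requires dominant nucleolar staining. The nuclease here is DIS3, which is not concentrated in nucleoli and gives clear stripes with ordinary preparation. She should proceed directly, without actinomycin D, and score the percentage of γH2AX stripes containing DIS3 in 20–30 cells per preparation across three experiments.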